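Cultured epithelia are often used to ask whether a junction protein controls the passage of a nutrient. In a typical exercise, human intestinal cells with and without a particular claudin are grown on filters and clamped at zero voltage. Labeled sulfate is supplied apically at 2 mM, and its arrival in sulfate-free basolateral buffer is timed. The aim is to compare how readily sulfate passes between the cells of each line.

The customary calculation divides absorptive flux by donor concentration, but this counts sulfate carried through cells as though it had passed between them. Neither low transporter expression nor saturation removes the difficulty. A saturated carrier delivers its maximum flux, which in a tight monolayer may exceed diffusion. Two lines with identical junctions can therefore appear to differ.

Prepare sister filters for each line. On one set, measure apical-to-basolateral flux, Jab. On the other, place both label and 2 mM sulfate basolaterally, keep the apical buffer sulfate-free, and measure Jba. Hold both sets at zero voltage.

Calculate Jab/Jba with a confidence interval. A narrow interval around one supports a passive interpretation. Where Jab is greater, Jab − Jba estimates active absorption, and the lines should be compared using P ≈ Jba/C, with C the donor concentration. A ratio of three, for instance, would mean that the customary calculation triples the permeability.

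The carrier share must be established for each line and solute. Transcellular secretion or leaks at the filter rim will make even Jba/C an overestimate.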